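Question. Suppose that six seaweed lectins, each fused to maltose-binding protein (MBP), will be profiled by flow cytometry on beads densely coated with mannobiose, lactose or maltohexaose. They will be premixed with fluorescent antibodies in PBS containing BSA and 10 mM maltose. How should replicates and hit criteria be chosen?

Model answer. Any criterion assumes that a free, weaker ligand can stop the tag from binding a tighter, immobilised one. Such blocking may be incomplete, probably because linked proteins grip a crowded surface through several sites at once. The resulting error repeats in every replicate.

On printed arrays, 10 mM maltose can leave MBP on maltotriose and longer maltodextrins. The maltohexaose beads may behave similarly, giving all six lectins a reproducible but false specificity.

Before replicating, therefore, replace maltose with maltotriose, which binds about sixfold more tightly. Borrow the array recipe of 10 mM during binding and, less firmly established, 1 mM in washes. Since beads are untested, run matched MBP alone with and without competitor, which should reduce its signal to that of uncoated beads. Then use, say, three independent preparations, and require hits to be positive in all three and negative with the blocked tag. Leave negative maltohexaose results undecided, because maltotriose may also inhibit a true glucan-binding lectin.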